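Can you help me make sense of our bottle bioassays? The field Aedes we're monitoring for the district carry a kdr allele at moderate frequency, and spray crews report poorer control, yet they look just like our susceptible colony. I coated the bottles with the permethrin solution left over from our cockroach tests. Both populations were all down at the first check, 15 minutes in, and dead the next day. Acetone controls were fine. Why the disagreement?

Most likely your bottles were overdosed. A solution made for cockroaches could be far above the mosquito diagnostic dose, killing resistant and susceptible insects alike. The acetone controls can't reveal that, so don't report this population as susceptible yet.

Multiply the solution's concentration by the volume you added and compare it with the CDC dose for Aedes, commonly 15 micrograms of permethrin per 250 mL bottle, or 43 in the US protocol. Check also for piperonyl butoxide (PBO), which would mask metabolic resistance.

Repeat with fresh technical permethrin in acetone and new bottles, using your program's dose and matching diagnostic time. For each population, run four bottles of 20 to 25 females, three to five days old, plus an acetone control. Score every five minutes initially and continue to two hours, since a first check at 15 minutes can miss differences. Mortality below 90% at the diagnostic time indicates resistance. Hold them for 24 hours too, because kdr mosquitoes can recover.

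If they still look susceptible, remember that kdr is largely recessive, so only a minority may be resistant. Genotype the last to fall and collect from the problem neighborhoods. If those also test susceptible, run a caged field trial to check spray delivery and look for reinvasion from untreated containers.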